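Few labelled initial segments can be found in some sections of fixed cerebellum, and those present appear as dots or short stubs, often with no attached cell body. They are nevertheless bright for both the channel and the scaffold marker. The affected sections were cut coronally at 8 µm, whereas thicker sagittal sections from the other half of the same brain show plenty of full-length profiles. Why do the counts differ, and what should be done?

The difference comes from section geometry, since bright labelling shows that the staining works. Purkinje initial segments are roughly 15 to 20 µm long and tend to run near the sagittal plane, so 8 µm coronal sections cut them into fragments and separate them from their somata.

- Cut sagittally at 30 to 50 µm, ideally through the vermis, and match lobules between animals.
- Collect confocal stacks at about 0.5 µm steps, measuring only segments attached to a soma and wholly within the stack.
- Reorient any remaining coronal block, or cut it thicker.

The existing coronal sections can still show whether channel and scaffold colocalise, but don't use them for lengths or pool their counts with the sagittal data.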